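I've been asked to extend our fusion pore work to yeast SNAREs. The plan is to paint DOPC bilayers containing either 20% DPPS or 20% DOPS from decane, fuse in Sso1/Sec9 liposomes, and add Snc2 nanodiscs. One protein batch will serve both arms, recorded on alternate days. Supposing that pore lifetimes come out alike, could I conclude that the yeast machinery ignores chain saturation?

Batch variation is the obvious worry, but a single preparation supplies both arms.

What bothers me more is that I would know each composition only from what went into the vial. When a carrier liquid dissolves one ingredient well and another badly, it can quietly erase part of an intended treatment.

Decane carries DOPS but hardly dissolves DPPS, whichever organism supplies the proteins. Any DPPS membranes that held could be mostly DOPC, leaving me comparing two unsaturated bilayers. Similar lifetimes would then say little about saturation. Using DOPS throughout would simply abandon the packing question.

So I'll supply both mixtures from water, at 30 mM total lipid. I'll combine 5 µL with 1 µL of t-SNARE liposomes and dry it over the aperture under vacuum for 60 minutes. Then I'll fill the cup, press buffer through the plug, fill the other chamber, and brush on plain decane to reseal.

I don't know that yeast SNAREs survive drying. Before interpreting any comparison, I'll require that dried DOPS preparations give pores with Snc2 nanodiscs and none with empty discs.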